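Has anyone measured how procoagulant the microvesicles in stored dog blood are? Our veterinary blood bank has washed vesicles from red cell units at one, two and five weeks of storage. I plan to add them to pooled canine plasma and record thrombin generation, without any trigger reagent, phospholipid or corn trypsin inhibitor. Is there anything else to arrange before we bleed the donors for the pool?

Yes, arrange to block the pool's tissue factor pathway inhibitor (TFPI). Even with those omissions, it can leave weak samples with unfinished, poorly repeatable curves. Incubate plasma, including calibrator plasma, with inhibitory anti-TFPI antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Draw the pool into low-contact-activation citrate tubes, such as Sarstedt Monovette, so that blanks stay flat. This approach comes from human plasma, so confirm that your antibody inhibits canine TFPI, treated blanks remain flat for 90 minutes, and your weakest samples return to baseline.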